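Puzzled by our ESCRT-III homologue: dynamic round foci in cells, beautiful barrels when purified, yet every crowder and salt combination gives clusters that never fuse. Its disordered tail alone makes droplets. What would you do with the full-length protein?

I'd stop screening crowders and take the barrels apart first. Assembly can tie up the flexible regions needed for condensation, so crowding just clumps barrels, whereas cells may keep subunits free. Negative-stain EM of the clusters should check that. Intact barrels support the idea, while amorphous material suggests damaged protein and a need for gentler conditions.

Titrate urea, following size by light scattering and folding by circular dichroism, and take the lowest concentration that dissociates the barrels, since urea also weakens condensation. Some helicity will go with disassembly, but if the core unfolds first, try salt or pH instead. Add urea before crowder and salt, and keep it in the final sample to prevent reassembly. As a starting point, mix 64 µM protein in 4 M urea 1:1 with 2 M urea, 200 mM NaCl and 20% PEG 8000, both in 20 mM HEPES pH 7.6, giving 3 M urea. Include controls without urea and without PEG. Image immediately and over an hour, as a liquid stage may be brief.

Alongside that, make an assembly-defective mutant, guided by a structure or a characterised relative, and a tail deletion. Mutant droplets without urea would indicate that disassembly, rather than denaturation, allows condensation. Use that mutant to map salt and protein concentration, from about 0.5 to 30 µM, with and without crowder. Barrels that stop clustering without the tail would identify it as the glue. Keep labelled protein below about 5%, and use FRAP as well as fusion.

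Next, add what the cell supplies. Membrane is my first choice, using liposomes or a supported bilayer with roughly 30% anionic lipid, or a mix matching your organism. If it has a Vps4 partner, add that with ATP, because the foci may be dynamic through active turnover. Cell extract with and without ATP is a useful fallback when the partners are unknown.

Bear in mind that full-length protein may never make droplets, and droplets in urea and PEG only show that it can condense. Many isolated disordered regions do, and round, dynamic foci can also be small polymer assemblies blurred by the microscope. Put both mutants into cells at native levels and compare foci, FRAP and function. If tail deletion leaves those intact, I'd drop the droplet model and pursue membrane remodelling. If it abolishes the foci, test rescue with an unrelated condensing tail to help separate condensation from specific partner binding.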